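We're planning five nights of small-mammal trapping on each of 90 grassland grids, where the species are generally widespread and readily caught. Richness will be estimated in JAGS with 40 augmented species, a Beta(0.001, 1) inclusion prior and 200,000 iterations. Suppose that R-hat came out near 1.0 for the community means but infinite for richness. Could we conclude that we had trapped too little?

You would be inferring a shortage of information from disagreement over a whole number. R-hat compares variation between chains with variation within them, so chains frozen at different integers give infinity even if they differ by just one. It tells you nothing about how far apart they are.

Your integer is the number of species whose inclusion indicators are on. An indicator can turn off only when its species is placed on none of the 90 grids, an unlikely state for widespread animals. This is a plausible, unproven account of the freezing. Blaming effort would buy more trapping with no reason to expect a better diagnostic.

So no, that result would point the other way. With this prior in JAGS, richness R-hat above 1.5 is characteristic of surveys that missed few or no species, where indicators mix very slowly. Too little trapping tends to give converged but wide, often inflated estimates.

To judge effort, average [1 − ψ(1 − (1 − p)^5)]^90 over the fitted distributions of occupancy ψ and detection p. If it is close to zero, refit from varied initial indicators and look at where each chain settles. Report those values, the sticking and the hyperparameter diagnostics together.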